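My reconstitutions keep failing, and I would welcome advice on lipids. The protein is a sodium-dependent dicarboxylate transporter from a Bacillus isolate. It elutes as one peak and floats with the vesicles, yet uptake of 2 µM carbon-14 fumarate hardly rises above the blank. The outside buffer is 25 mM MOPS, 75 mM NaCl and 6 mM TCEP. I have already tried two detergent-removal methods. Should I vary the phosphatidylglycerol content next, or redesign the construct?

Calling these reconstitutions failures could send you through weeks of lipid screening with protein that already works. Blank-level uptake is just what 6 mM TCEP could produce. It seems too big to mimic fumarate, but it carries three mobile carboxylates, and the site may need only two. At 3,000 times your substrate concentration, anything with those groups should be presumed to inhibit.

Make one batch with your present lipids and no TCEP on either side. Split it among four conditions: no reductant, 0.5 mM TCEP, 6 mM TCEP and 6 mM β-mercaptoethanol. Bring the finished buffers to identical pH, sodium and potassium, then measure early rates against empty vesicles.

If only the high-TCEP sample stays flat, keep your lipids and change the buffer. Use no reductant, or whichever alternative retains the full rate. See whether more fumarate overcomes the block before calling it competition.

TCEP sensitivity has not been mapped across this family, so yours may differ. If all four remain flat, move on to lipids.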